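When is a second opinion worthless? Inhibiting or deleting the herpes simplex polymerase prevents a rise in host transfer RNA, suggesting that the rise requires viral genome replication. It does not. The treatments possibly agree because both also deplete viral RNA.

Similarly, different methods of building evolutionary trees can all put a lake bacterium in the wrong genus when they start from one faulty sequence alignment. In both cases, changing the test leaves the weak point in place.

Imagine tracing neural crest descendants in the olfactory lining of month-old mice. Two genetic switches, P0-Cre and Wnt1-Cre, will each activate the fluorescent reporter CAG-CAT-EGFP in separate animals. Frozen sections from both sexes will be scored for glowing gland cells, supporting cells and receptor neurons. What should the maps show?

The switches share a reporter, so they inherit its omissions as trees inherit alignment errors. Expect similar maps, both possibly understating the lineage.

Which cells go missing is a matter of observation. This reporter can leave receptor neurons dark among glowing neighbours with either switch, yet P0-Cre with another reporter, ROSA26-lacZ, marks some of them. Findings vary between laboratories, so run both reporters. Believe an absence only after showing that the reporter can be switched on at the stage when your Cre acts, and that, when activated in the germline, it marks nearly all receptor neurons at one month.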